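Repair inhibitors are added to comet assays to turn hidden DNA lesions into measurable breaks. In differentiated airway cultures, which are more susceptible than monolayers for unknown reasons, the usual dose raises damage even without a test chemical. A real response then has less room to appear.

Optogenetic maze experiments can lose their range too. Light during the delay and test can bring mice lacking the light-sensitive protein down to chance, possibly by distraction, leaving no preference for stimulation to abolish. Both controls have already travelled in the direction that the treatment should go.

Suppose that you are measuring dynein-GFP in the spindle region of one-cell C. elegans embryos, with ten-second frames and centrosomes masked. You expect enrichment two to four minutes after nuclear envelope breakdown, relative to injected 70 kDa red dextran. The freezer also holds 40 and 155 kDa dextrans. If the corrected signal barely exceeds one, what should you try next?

A small difference from a lone control may mean that the control has moved as well. Here the tracer is that control, and its accumulation, like the extra breaks or lost preference, would make a real effect seem absent.

Dextran accumulates in this region, so dividing by it can erase dynein's enrichment. Different sizes accumulate with similar timing, making the other stocks unpromising. Polyethylene glycol (PEG) does not accumulate, though the evidence is limited and the reason unknown. Where those assays call for gentler exposure, this one needs another polymer.

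1. Inject nonreactive rhodamine-PEG into the gonad, using 20–40 kDa as a starting estimate, and wait at least three hours.
2. Check that intact pronuclei exclude it and that its spindle-to-cytoplasm ratio settles near one. If it clearly overshoots, change the dye or polymer.
3. Normalise each channel to mean embryo intensity before pronuclear growth, and plot both.
4. Once PEG plateaus, divide dynein by PEG, and report the undivided values alongside.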